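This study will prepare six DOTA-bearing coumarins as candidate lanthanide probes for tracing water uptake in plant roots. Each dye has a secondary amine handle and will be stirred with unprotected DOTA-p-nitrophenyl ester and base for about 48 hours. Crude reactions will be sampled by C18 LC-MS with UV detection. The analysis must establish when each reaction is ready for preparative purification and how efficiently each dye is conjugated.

A single conjugate can appear as four peaks in these chromatograms, because its chelator may hold zero, one, two or three additional p-nitrophenyl groups. The additions are heat-labile. Treating amine consumption as the endpoint would therefore send recoverable probe to waste and understate coupling efficiency.

For each dye, we will extract signals corresponding to a neutral mass of dye + 386.18 + 121.02n (n = 0–3). Reactions containing only the n = 0 conjugate will proceed straight to purification.

All others will be stirred at 70 °C for 3 hours before any solvent removal or acidification. Because coumarins can be sensitive to warm base, an aliquot will be treated first, and dyes that degrade will be excluded from heating. These conditions are workable but not optimised.

Readiness will be defined as loss of the n = 1–3 signals with growth of the product. Incomplete reactions will be heated further and checked hourly, ending if breakdown appears. Liberated p-nitrophenol will not count as evidence, since surplus reagent also generates it.

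Efficiency will be reported as isolated yield from fractions at least 95% pure and free of adducts and metal complexes.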